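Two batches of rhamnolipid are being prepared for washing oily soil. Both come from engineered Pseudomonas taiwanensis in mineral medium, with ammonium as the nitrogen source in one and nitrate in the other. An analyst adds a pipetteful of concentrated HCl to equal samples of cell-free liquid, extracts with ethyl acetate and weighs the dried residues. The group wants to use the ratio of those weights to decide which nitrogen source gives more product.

Each weight arises from production followed by extraction. Ignoring impurities, write W = rS, where S is the rhamnolipid originally present and r is the fraction reaching the solvent. Then

W₁/W₂ = (r₁/r₂) × (S₁/S₂).

The weights compare production only if the recoveries match. However, ammonium uptake tends to acidify a culture, while nitrate uptake raises its pH, so equal acid doses can give different extraction conditions. On either side of a favorable pH, an interphase builds between the liquids and apparently captures product. If this halves one recovery, equally productive cultures will seem to differ twofold. Checking the spent water cannot expose the error, since both samples may be almost completely depleted.

It follows that r must be made large and then measured. Titrate each sample to pH 3.0, extract with one-fifth its volume of ethyl acetate for 30 minutes, and centrifuge. Using HPLC, calculate

r = (organic concentration × measured organic volume)/(starting concentration × starting volume).

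The target is borrowed from one P. putida system, so test pH 2, 3, 4 and 5 in triplicate, seeking the thinnest interphase and largest r. Judge the nitrogen sources by S.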